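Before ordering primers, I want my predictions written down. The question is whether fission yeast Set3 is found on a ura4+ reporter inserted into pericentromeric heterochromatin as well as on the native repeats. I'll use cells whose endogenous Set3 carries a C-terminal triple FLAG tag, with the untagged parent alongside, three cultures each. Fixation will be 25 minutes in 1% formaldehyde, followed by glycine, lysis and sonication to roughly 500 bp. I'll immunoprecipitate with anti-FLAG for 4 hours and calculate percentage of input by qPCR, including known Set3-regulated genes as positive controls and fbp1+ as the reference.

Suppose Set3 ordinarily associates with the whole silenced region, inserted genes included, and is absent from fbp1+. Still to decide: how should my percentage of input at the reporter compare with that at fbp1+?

Percentage of input should be clearly higher at the ura4+ reporter than at fbp1+ in the tagged strain. The native repeats and positive control genes should also be enriched. In the untagged parent, all loci should give low background values, close to tagged fbp1+.

If Set3 covers the inserted gene, formaldehyde will crosslink it there, directly or through its partners, and anti-FLAG will recover those fragments. At roughly 500 bp, a fragment containing an amplicon in the middle of the reporter mostly reports local binding, and fbp1+ contributes only nonspecific carry-through. Dividing by input corrects for copy number, so the single reporter and multicopy repeats can be compared. The exact fold enrichment depends on occupancy and crosslinking efficiency and cannot be predicted.

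Could the tag prevent binding? Triple FLAG adds only about 3 kDa, expression is endogenous, and the positive controls would reveal a general failure, so I expect normal recruitment.

Order reporter primers within the region missing from the strain's endogenous ura4 allele, giving a product of about 100–150 bp.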